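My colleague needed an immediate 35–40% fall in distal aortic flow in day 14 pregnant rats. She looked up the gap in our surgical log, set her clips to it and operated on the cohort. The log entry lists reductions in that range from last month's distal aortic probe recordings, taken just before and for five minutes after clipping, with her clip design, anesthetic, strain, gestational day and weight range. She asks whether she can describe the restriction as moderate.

Copying an established gap is the usual approach, and it fails when the quoted reduction concerns another vessel, quantity or time. That is how nearly occlusive conventional clips get mistaken for moderate ones. Her source, however, measured acute distal aortic flow with matching animals and clips, so borrowing its setting was sound.

She can describe the restriction as moderate at placement, giving the gap and the logged calibration. She should continue with routine checks of hindlimbs, fetal survival and blood pressure. No resizing is needed unless animal size or clip design changes.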